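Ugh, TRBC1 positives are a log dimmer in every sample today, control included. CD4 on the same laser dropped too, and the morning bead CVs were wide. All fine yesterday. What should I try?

This looks like the cytometer, since staining problems wouldn't widen bead CVs. My first bet is a bubble or partial clog disturbing the stream, followed by incorrect laser delay, then failing laser power or alignment.

Compare today's bead report with yesterday's for each laser. Wide CVs across several lasers or an unsteady signal against time favour fluidics. One affected laser points towards delay or optics, although unstable flow also upsets timing while sparing the reference laser.

Check the sheath level, tank seal and waste connections, and bleed the sheath filter. Prime twice with no sample loaded, run the approved cleaner (commonly 10% bleach) for ten minutes, then water for ten. Rerun fresh beads at low flow with the lasers fully warmed up.

If that laser is still dim, rerun the setup routine that sets its delay, and confirm that nobody changed the gains or filters. Check its power reading and try one full restart. If power stays low or CVs stay wide, call the engineer and send both bead reports. Don't raise the voltages to compensate, as that won't restore resolution.

Hold today's results and keep the tubes dark at 4°C. Once beads pass, rerun the control first, then the samples if it matches yesterday. If repair will take beyond today, use another validated cytometer or send urgent specimens out.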